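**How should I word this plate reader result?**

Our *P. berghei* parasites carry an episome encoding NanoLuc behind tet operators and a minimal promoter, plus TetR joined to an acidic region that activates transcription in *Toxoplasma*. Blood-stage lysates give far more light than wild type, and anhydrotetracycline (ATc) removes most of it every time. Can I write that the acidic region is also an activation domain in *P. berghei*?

**Best answer**

For now, write that expression is ATc-repressible and the region's contribution is undetermined. Bare TetR can drive a tet-operator reporter in *P. berghei*, and ATc would shut that off too. It could account for essentially all your light, however reproducible the drop and whatever the region does in *Toxoplasma*.

Make a line with TetR alone, and integrate both constructs as single copies at the same locus, with identical promoters and reporter. Episome numbers vary too much for this comparison. Don't substitute a scrambled region, since scrambles can be active.

Check by blot that the two proteins are similarly abundant. Then read equal numbers of parasites at the same stage, with and without ATc. From the untreated readings, calculate:

fold activation = (fusion − wild type) / (TetR-only − wild type)

If TetR-only is barely above wild type, give fusion minus TetR-only. Claim activation only if the fusion is significantly higher across independent experiments. Otherwise, report no detectable contribution. List ATc repression separately.

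The evidence for this baseline comes from one reporter design, and the mechanism is unknown. Yours could be negligible, which the new line will tell you.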